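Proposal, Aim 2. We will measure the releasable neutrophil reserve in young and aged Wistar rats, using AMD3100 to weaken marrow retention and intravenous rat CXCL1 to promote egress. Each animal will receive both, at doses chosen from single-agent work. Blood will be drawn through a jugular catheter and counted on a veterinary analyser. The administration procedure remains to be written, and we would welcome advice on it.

Review. The doses will be selected one at a time but used in the same animal. Wherever two interventions converge on one physiological process, testing them individually leaves their joint toxicity open, and that toxicity may depend on how closely one follows the other.

For this pair there is a specific warning from mice. AMD3100 at 5 mg/kg given simultaneously with intravenous CXCL1 at 40 µg/kg can cause rapid death, including in wild types. Support for this is slender, other labs' results are mixed, and no mechanism is established, so in rats it is only a suspicion. If it carries over, however, you could lose aged animals and mistake a dosing hazard for frailty.

I would write in AMD3100 first and CXCL1 20 minutes later, from separate syringes, since mice have tolerated the same doses that way. Nothing can be assumed about shorter gaps or the reverse order. Begin with a few young rats and then a few aged ones, using your intended routes. Agree humane endpoints with the veterinarian, stay with the animals after CXCL1, and halt to review dose, route and interval if any becomes distressed.

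Include single-agent animals with matching vehicle injections, and count at baseline and hourly for three hours. Mice reach about 10 to 14 times baseline, at most about double a single agent's effect, but rats need their own figure. Adopt the staggered schedule once the pilot shows healthy rats with counts above both single-agent groups.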